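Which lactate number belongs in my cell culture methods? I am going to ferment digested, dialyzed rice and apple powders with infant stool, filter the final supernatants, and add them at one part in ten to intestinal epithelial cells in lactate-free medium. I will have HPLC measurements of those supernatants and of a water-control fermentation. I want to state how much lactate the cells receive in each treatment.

Use the measured final concentration divided by ten. A sample from the start of fermentation matters when you claim that microbes produced the acid, because food cultures can begin at different levels. You are stating a dose, and the cells receive all the lactate in the supernatant, whenever it got there. Subtracting a starting value or the water control would understate their exposure by leaving out lactate that is really present. Apply your dilution factor to each final supernatant, including the control, and report those concentrations.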